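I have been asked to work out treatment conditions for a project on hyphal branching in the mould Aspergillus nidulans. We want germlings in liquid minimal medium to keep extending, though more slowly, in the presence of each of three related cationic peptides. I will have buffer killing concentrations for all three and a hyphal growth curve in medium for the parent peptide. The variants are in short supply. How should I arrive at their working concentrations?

The customary shortcut is to see how much extra parent peptide the medium demands and scale up the variants to match. Its flaw is that close relatives can need very different corrections. With Candida albicans in dilute RPMI culture, one cecropin D derivative gives 90% inhibition at the concentration that kills in buffer, while another needs some 30 times its buffer concentration. That is established for a single pair and strain. I cannot assume those ratios for my mould, but I have no grounds to assume a shared ratio either.

I also cannot sort the variants by hydrophobicity or aromatic content, because neither is an established predictor of activity in medium. The scarce material is best spent on measuring each one.

1. I will fix the medium, spore density, germling age and exposure time to match the branching experiment.
2. I will prepare a twofold series for every peptide, running both downward and upward from its buffer killing concentration. The low wells use little material, and without them I could miss the whole sublethal range of a variant that stays potent.
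3. I will measure hyphal lengths against an untreated control and draw three separate curves.
4. I will check the partly inhibited germlings with Sytox Orange and keep concentrations at which most exclude the dye. Short hyphae could otherwise just be ruptured hyphae.
5. If no concentration passes both tests, I will use finer dilutions around the transition, since a twofold step may skip the window.
6. If we are going to claim that the germlings survive, I will add colony counts, because an intact membrane does not settle that.

Any later change of medium, inoculum or duration will mean measuring again. I will hand over three independently chosen concentrations, including any that turn out lower than the corresponding buffer value.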